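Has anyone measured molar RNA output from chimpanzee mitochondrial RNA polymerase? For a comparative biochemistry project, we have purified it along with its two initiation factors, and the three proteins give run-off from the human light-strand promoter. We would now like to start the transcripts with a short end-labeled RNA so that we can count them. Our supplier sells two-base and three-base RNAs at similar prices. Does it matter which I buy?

It probably does. Start with the trimer matching +1 to +3, labeled on its 5′ phosphate, even though all three bases are the same. With human POLRMT, that primer extends accurately to full length. The dinucleotide stutters or makes a dead-end product, and ending a trimer on +4 to anchor it gives weak priming.

That preference may not transfer to your enzyme, so test it. The repeated nucleotide alone should give no ladder, the +4 nucleotide alone should add one base, and all four NTPs must give full-length run-off.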